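Chemical extraction is meant to reveal how much new mineral forms as crushed rock weathers. The yield from fresh rock is subtracted as background. However, fresh rock can give the larger yield, probably from grinding damage that later leaches away, so mineral formation comes out too low or even negative.

Haemolysis assays can fail similarly. Washed red cells break in plain buffer, whereas added protein probably coats and protects them. A mildly damaging protein can thus score zero against a buffer blank, unless an inert protein sets the baseline.

Both blanks may contain more background than the samples they correct.

**Exercise.**

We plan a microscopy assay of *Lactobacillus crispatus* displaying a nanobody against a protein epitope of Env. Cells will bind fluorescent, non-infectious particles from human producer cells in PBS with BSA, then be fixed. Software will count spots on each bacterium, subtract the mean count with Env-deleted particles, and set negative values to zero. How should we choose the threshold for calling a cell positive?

**Solution.** A threshold inherits any error in the blank, and a blank with its own activity sets the bar too high. Env-deleted particles occupy the position of the fresh rock and the plain buffer. If they are unusually adhesive, cells with modest capture will be called negative, and zeroing negative values will conceal the warning.

In cytometry of *L. rhamnosus*, these particles do overstate background, probably by presenting producer-cell glycoproteins to bacterial lectins. Albumin is insufficient, but 50 mM methyl-α-D-mannopyranoside reduces their binding severalfold while leaving nanobody capture intact.

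For a new species and instrument, test this before fixing a threshold. Image both particle types, matched by p24, on display and empty-vector cells, with and without the sugar, and retain raw counts. If it works, Env-deleted spots should dwindle while captured particles remain. Then set the threshold from empty-vector cells given Env-bearing particles in the chosen buffer.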